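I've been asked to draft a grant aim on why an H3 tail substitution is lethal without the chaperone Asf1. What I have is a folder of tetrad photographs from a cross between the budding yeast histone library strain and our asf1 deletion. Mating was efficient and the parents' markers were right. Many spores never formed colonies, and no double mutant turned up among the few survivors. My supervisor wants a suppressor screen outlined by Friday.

First I need the library parent's DNA content, measured by flow cytometry against known haploids and diploids. A diploidized stock would still mate and carry its markers, but the resulting triploid would give mostly dead spores whatever their genotype. There might be no lethality to suppress, and more tetrads would only repeat the problem.

A haploid result would still leave secondary mutations possible. I'll integrate the allele into a fresh haploid, build a matching wild type, and recross several independent isolates. The screen goes ahead only if death tracks the double mutant.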